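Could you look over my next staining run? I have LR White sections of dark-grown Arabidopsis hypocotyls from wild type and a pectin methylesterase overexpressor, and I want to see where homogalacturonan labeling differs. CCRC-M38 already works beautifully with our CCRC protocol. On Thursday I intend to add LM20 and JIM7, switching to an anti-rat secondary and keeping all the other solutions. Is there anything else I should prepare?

Fluorescence comes from primary antibody that stays bound through the washes and secondary incubation. CCRC buffer commonly contains 500 mM NaCl, which can make LM and JIM binding unreliable and mimic lost epitope.

Put LM20 and JIM7 on separate slides from CCRC-M38. Wash them, and dilute their secondary, in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl. Leave CCRC-M38 unchanged.

The evidence is anecdotal, so compare adjacent sections at both concentrations, with positive tissue and no-primary controls, before attributing dimness to your secondary or transgene.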